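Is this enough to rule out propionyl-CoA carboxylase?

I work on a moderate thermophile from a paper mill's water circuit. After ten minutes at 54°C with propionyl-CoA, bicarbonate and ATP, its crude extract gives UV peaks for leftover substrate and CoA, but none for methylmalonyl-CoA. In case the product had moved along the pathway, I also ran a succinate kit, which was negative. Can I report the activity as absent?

Those results can arise when the carboxylase works but its product hydrolyzes before the mutase acts. That leaves CoA and free methylmalonate, an acid neither of your assays detects. Test for it before reporting absence.

Repeat at 54°C using 100 mM Tris (pH 7.8), 1 mM propionyl-CoA, 40 mM NaH¹³CO₃, and ATP, MgCl₂ and dithioerythritol at 5 mM each. Quench at 0, 5 and 10 minutes without hot acid, which can destroy malonates. Blow dry with nitrogen and heat with equal volumes of MTBSTFA and dry acetonitrile (70°C, 30 minutes).

On GC-MS, labeled methylmalonate is the m/z 290 area minus about 0.24 times the 289 area. Check that factor with unlabeled standard, and verify separation from isomeric succinate. Label should accumulate only with both ATP and propionyl-CoA present. This shows activity without establishing a rate.

How often hydrolysis explains such blanks is unknown, so add authentic methylmalonyl-CoA to hot extract. Conversion to methylmalonate supports it, persistence vindicates your UV assay, and loss without methylmalonate points downstream.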